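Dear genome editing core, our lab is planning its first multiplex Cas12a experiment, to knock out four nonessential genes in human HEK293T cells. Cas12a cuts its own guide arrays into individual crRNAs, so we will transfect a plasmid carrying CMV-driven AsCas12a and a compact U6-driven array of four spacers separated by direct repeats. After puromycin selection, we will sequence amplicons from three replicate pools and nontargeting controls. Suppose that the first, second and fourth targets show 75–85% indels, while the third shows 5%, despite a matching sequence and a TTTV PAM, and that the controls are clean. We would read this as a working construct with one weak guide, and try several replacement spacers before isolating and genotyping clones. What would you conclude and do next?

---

The 5% figure is the fraction of recovered amplicons carrying an indel. For it to reflect guide strength, the array must be transcribed and processed, the third crRNA must load and reach its target, and edited alleles must survive both culture and PCR.

Poor delivery, weak nuclease expression and failed selection are excluded by 75–85% editing at three sites in the same pools. Premature U6 termination within the third spacer would also remove the fourth guide, which works well. The same observation argues against declining expression along the array or a general processing failure.

Cutting could be efficient but undercounted if edited cells died. However, the genes are nonessential, and although a lethal combination is conceivable, nothing reported suggests one. Large deletions could remove primer sites, but they would have to displace nearly all the usual small indels to leave only 5%. A nearby second cut might encourage such losses, yet there is no indication that these targets are adjacent. Neither possibility justifies another assay now.

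What remains is local to the third guide: an inefficient spacer, inaccessible chromatin, or RNA folding that disturbs its direct repeat. A matching sequence and a TTTV PAM guarantee against none of these. Distinguishing them would hardly alter the next step, because several new spacers at different sites change both the RNA and the target context. Interference from a neighboring spacer could persist, but the planned replacements would expose that possibility by failing together.

The proposed reading is very likely correct: the construct works and has one weak guide. The lab should try several replacements in the third position, carry forward the array that edits all four targets best, and isolate and genotype clones as planned.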